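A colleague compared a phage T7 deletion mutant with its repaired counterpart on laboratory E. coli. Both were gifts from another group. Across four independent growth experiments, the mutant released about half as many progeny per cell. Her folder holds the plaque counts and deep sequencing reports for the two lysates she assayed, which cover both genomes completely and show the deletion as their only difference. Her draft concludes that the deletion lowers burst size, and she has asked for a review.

Her conclusion stands. Donated pairs can mislead when only the edited site has been checked, because plaque picking, passage or a swapped tube may leave them differing elsewhere, and every replicate inherits those differences. Here, however, the very lysates she assayed have been compared from end to end, and only the deletion separates them. She needs no further sequencing or rebuilding. She should report the burst size ratio with its confidence interval across the four experiments, cite the sequencing reports, and attribute the reduction to the deletion, as she has done.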